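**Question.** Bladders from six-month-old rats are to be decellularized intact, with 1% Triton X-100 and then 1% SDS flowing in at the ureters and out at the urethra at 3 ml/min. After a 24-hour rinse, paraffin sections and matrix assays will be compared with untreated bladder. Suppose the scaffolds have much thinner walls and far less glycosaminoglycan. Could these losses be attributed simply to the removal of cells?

**Model answer.** The treated organs differ from the controls in a second respect, having been pumped full against a narrow outlet. Prolonged inflation probably disrupts a soft fibrous wall, and the slowly renewed contents may return debris to it. Mechanical treatment is thus confounded with extraction.

In this design the urethra holds fluid back. Rat bladders processed this way become thin and lose much of their collagen and glycosaminoglycan, yet contain two to three times the DNA of freely drained ones, which keep their matrix. The losses therefore cannot be put down to cell removal. Doing so would present avoidable damage as inevitable, and might even make thinness seem evidence of a clean scaffold.

The experiment should be run with the apex excised, giving the fluid an exit that does not require the bladder to fill. Ureteral inflow, detergents and timing should stay the same, with the opening widened whenever fluid gathers. DNA and DAPI staining should be assessed alongside thickness and matrix content. A thin wall that still contains nuclear material calls for better drainage before any further detergent.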